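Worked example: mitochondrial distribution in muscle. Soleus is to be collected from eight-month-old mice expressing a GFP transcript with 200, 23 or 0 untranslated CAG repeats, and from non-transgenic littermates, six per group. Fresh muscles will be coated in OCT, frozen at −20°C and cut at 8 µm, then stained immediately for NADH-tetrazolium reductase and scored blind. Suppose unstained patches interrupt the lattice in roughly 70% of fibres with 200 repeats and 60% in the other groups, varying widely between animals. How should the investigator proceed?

What strikes me first is that 60% of fibres are affected even in non-transgenic mice. Healthy eight-month-old soleus should show a nearly continuous lattice, so I suspect something shared by all the specimens.

Freezing in OCT at cryostat temperature suits quick diagnostic sections, where fine cytoplasmic detail matters little, or fixed tissue protected with sucrose. Fresh muscle has large, water-rich fibres with no such protection, and their internal structure is exactly what is being scored. At −20°C it freezes slowly, allowing large ice crystals to push myofibrils and mitochondria aside. These leave unstained holes, and a coat of OCT makes matters worse by adding moisture and slowing cooling. Differences in specimen size and coating could readily explain the variation between animals.

Could the patches be real cores or moth-eaten fibres? Some might be, but hardly in most normal fibres. I would check an adjacent section with haematoxylin and eosin: ice leaves empty holes, whereas true oxidative defects still contain cytoplasm. Blind scoring cannot recover structure that freezing has destroyed.

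I would treat this as freezing artefact and take 70% versus 60% as evidence neither for nor against a repeat effect. The investigator should collect new muscle, blot it dry, mount it with minimal OCT or tragacanth at the base, and freeze it in isopentane cooled with liquid nitrogen to about −150°C. It should be stored at −80°C and brought to −20°C only for cutting. I would confirm an intact lattice in wild-type muscle before using more transgenic animals, since refreezing the existing blocks will not reliably restore mitochondrial distribution.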